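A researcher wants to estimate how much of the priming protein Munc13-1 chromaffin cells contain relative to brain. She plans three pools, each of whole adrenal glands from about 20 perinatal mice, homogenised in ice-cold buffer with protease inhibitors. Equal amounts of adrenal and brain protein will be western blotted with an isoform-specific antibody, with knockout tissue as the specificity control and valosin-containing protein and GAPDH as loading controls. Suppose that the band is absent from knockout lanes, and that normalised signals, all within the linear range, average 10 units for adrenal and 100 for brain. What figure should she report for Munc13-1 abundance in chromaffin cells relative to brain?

Let's follow a Munc13-1 molecule from a chromaffin cell to the blot. During dissection its cell loses its blood supply and may secrete, and the molecule may move between cytosol and membrane. Neither changes the total in a homogenate. It could be cleaved while waiting for the other glands, but with prompt chilling and protease inhibitors, losses large enough to explain a tenfold gap are unlikely.

The big change comes at homogenisation, when our molecule is mixed with protein from the whole gland. Most of a perinatal adrenal is cortex, along with capsule, vessels and blood. Chromaffin cells supply perhaps 10–25% of the protein, as a rough estimate. GAPDH and valosin-containing protein come from all these cells, so normalising to them leaves that dilution in place.

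Could the band itself come from other cells? The knockout establishes that it is Munc13-1, but cannot tell us where it was. Cortical cells release steroids without vesicle priming, so we expect little from them. Nerve terminals in the medulla could contribute, which would lower the true chromaffin share, though by an unknown amount.

If essentially all the signal is chromaffin, we divide the measured ratio of 0.10 by the chromaffin fraction of gland protein. A fraction of 25% gives 40% of the brain level, and a fraction of 10% gives about the same level as brain. The correction is therefore several-fold and could remove the apparent difference entirely.

She should report that whole perinatal adrenal contains about 10% as much Munc13-1 as brain per unit protein, and give no measured figure for chromaffin cells. Their level is probably several times higher, very roughly 40–100% of brain under those assumptions. For a real number, she needs to blot purified chromaffin cells, or measure the chromaffin fraction and confirm by immunostaining that the protein lies in those cells.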